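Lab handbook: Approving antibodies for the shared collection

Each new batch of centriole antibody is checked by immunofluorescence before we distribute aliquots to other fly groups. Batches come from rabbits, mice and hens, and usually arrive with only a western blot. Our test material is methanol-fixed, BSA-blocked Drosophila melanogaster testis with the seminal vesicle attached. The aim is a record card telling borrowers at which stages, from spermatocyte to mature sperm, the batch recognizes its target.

1. Assess mature sperm separately. Most goat and donkey IgG secondaries produce a spot at the nuclear base of these cells on their own, so routine detection could earn a useless batch a pass. Earlier stages can give no warning of this.

2. Pair rabbit and mouse batches with alpaca VHH or chicken IgY secondaries. This is the most important choice, because what the conjugate is made of predicts the unwanted spot better than its dye or target.

3. Pair hen batches with an anti-IgY VHH, or label them directly, since goat anti-chicken is still IgG. React carrier-free antibody at 2 mg/mL in 0.1 M bicarbonate, pH 8.3, with a tenfold molar excess of NHS-ester dye for one hour. Desalt to remove free dye, and allow for weaker, unamplified staining.

4. Prepare a mature sperm blank for each reagent. Use secondary alone or, for direct conjugates, nonimmune IgY of equal concentration and dye load. Only a few IgY and VHH products are known to be clean, so each must prove itself.

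5. Add matched nonimmune IgG for mammalian batches, because the primary could stick as well.

6. Leave fluorescent reagents on overnight at 4 °C. To clear unbound material, give three five-minute washes in PBS containing 0.1% Triton X-100, then three in PBS. Stain DNA to show the nuclei, and mount.

7. Image all slides at the same settings so that they are comparable. Change the reagent or dilution if a control shows signal at the nuclear base.

8. Approve a batch for sperm only after confirmation with target-deficient sperm or a fluorescently tagged target. Overlap with Poc1B-GFP is insufficient because the false spot overlaps it too. A negative need not mean a bad batch, as mature centrioles lose most markers.

9. Record the detection reagent on the card. Note that this precaution gives borrowers no reason to abandon IgG in other tissues or species.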